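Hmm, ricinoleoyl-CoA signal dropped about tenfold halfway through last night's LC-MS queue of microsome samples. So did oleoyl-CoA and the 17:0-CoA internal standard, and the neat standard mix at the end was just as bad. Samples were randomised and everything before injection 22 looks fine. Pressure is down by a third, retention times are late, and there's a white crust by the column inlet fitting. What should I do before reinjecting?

You almost certainly have a leak at the column inlet. The crust is dried buffer, and lost flow explains the low pressure, late peaks and weak standards.

1. Stop the flow, let the pressure fall and undo the fitting. Rinse off the crust with water and inspect the ferrule, tubing end and port, including any guard holder.
2. Remake the connection with the tubing fully seated, using a new ferrule or capillary if it is worn. Overtightening can damage the port.
3. Flush to waste with about 10% acetonitrile in water, without buffer, then re-equilibrate. Check the joint with a dry tissue at the gradient's highest pressure.
4. Compare pressure with an early run. If it is high, change the guard or inlet filter, as a blockage may have started the leak. If still low, check the other fittings and purge the pump.
5. Run a blank and three standards, looking for the original retention times and areas within about 15%. Clean the source only if retention recovers but signal doesn't.

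Then rerun from injection 22, plus any earlier run whose pressure trace was already sagging. Don't rely on the internal standard to rescue those data. Acyl-CoAs degrade in solution, so freeze the vials now, use fresh aliquots if available, and include two early samples to check for overnight losses.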